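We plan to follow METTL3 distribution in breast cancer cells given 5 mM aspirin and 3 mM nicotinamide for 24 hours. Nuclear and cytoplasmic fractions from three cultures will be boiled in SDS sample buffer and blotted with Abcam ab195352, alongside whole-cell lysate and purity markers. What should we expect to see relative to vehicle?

You are comparing two pools through a single antibody, which can mislead when its site is more accessible in one than in the other. Hidden protein reads as absent, as when routine fixation leaves hippocampal neurons unstained for the nitric oxide synthase they contain, probably through masking. In immunofluorescence, ab195352 itself largely overlooks cytoplasmic METTL3 despite passing knockdown validation, so imaging calls for Proteintech 15073-1-AP, verified by fractionation and a tag.

The suspected obstruction, however, needs the protein to keep its shape or partners. Boiling in SDS removes both, and ab195352 is known to detect both pools on denaturing blots.

Expect the treatment to shift METTL3 toward the cytoplasm, giving a stronger cytoplasmic band than with vehicle. Keep your antibody, and read the bands against your purity markers and whole-cell lanes in the ordinary way.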